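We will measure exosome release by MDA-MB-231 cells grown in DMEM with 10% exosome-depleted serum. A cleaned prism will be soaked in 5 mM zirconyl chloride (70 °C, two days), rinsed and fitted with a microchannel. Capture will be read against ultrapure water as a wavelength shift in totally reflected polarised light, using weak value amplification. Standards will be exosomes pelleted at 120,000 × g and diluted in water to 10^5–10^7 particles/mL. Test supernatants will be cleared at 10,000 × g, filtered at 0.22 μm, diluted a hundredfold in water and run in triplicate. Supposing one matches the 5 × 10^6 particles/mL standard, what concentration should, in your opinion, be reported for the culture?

Multiplying by the dilution gives me 5 × 10^8 particles/mL, provided that sample and standard shift the signal for the same reason. But the standards are pelleted vesicles in water, while the sample is still 1% culture medium.

Protein at nanograms per millilitre might be negligible. However, medium with 10% serum contains roughly 4 mg/mL, which passes through the spin and filter, leaving about 40 μg/mL after dilution. I estimate that 5 × 10^6 vesicles weigh only a few nanograms, so free protein outweighs them roughly ten-thousandfold. Zirconium binds phosphate groups, including those on phosphoproteins, and the unblocked surface will adsorb other proteins too. About 9 μM phosphate from DMEM could also compete for capture sites.

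Dissolved medium additionally raises the refractive index by roughly 3 × 10^-5, which is substantial for such a sensitive instrument. A water rinse would remove that contribution, but would leave adsorbed protein.

I would report no exosome concentration from this match, because medium components probably dominate the signal. I would run identically processed, unconditioned complete medium, then isolate vesicles by size exclusion or washed pelleting and remeasure, checking recovery with a known spike.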